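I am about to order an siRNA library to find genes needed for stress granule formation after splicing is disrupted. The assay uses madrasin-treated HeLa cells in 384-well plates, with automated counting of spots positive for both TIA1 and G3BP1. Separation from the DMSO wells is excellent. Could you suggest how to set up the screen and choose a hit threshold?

Hold the order until you have validated the readout, or your hits may govern a different structure. Run one plate beside arsenite controls, staining for eIF3b, eIF4B and RPS6 and testing cycloheximide and ISRIB. Unlike canonical granules, madrasin spots typically lack those proteins and resist both drugs.

On another plate, cross vehicle or pladienolide B pretreatment with presence or absence of arsenite (0.25 mM, last 30 minutes). Impaired splicing suppresses real granules, which unstressed wells cannot show. If your cells agree, screen for restored assembly under stress, and set thresholds from those controls.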